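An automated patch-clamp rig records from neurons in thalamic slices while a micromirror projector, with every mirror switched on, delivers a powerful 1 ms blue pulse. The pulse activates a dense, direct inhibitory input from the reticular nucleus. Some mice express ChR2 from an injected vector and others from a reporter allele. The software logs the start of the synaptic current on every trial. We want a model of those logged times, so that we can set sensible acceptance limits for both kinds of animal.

Each logged latency is a sum, L = T + P, where T is the time to spike threshold and P covers conduction, release and detection. Treating these as independent gives:

mean(L) = mean(T) + mean(P)

Var(L) = Var(T) + Var(P)

Both kinds of animal share P. Lower expression in the reporter would slow depolarisation and lengthen T. Under powerful light, that extra time should be nearly constant across trials, and summation over many axons plausibly smooths what remains. Writing the reporter's threshold time as T + c gives:

mean(L + c) = mean(L) + c

Var(L + c) = Var(L)

The offset cancels whenever a trial is subtracted from its mean. Making jitter proportional to latency would wrongly treat an added delay as a multiplication.

Therefore, estimate c from pilot cells, move the reporter's latency window later by c, and use the same jitter limit for both groups. Calculate jitter as each cell's standard deviation across individual trials.

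Constant c is an assumption supported in only one pathway, so compare pilot jitters too. It may break down with near-threshold light, sparse inputs or other opsins.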